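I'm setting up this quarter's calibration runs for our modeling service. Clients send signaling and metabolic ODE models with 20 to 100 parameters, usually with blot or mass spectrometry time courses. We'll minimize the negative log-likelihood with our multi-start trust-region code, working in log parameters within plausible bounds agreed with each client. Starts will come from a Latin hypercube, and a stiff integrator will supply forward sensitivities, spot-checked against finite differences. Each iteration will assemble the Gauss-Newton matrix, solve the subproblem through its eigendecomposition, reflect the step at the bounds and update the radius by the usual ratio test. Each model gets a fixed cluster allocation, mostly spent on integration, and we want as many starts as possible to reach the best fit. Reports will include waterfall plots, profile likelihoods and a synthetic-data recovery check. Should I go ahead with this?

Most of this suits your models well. The eigendecomposition costs little beside integration, but does solving an approximate model exactly give better steps? Gauss-Newton omits some curvature, and along poorly identifiable directions the missing part may dominate. A full-space solver is free to follow those errors.

That argument gives grounds for doubt without picking a winner. What limited experimental evidence suggests, and could not have been worked out beforehand, is that a two-dimensional subspace solver often delivers more successful starts per gradient evaluation. Experience is mixed between labs, so you need to check it on your own models.

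I would go ahead with the subproblem restricted by default to the plane spanned by the gradient and the Newton direction, computing the latter by SVD least squares to tolerate singularity. First run both solvers from identical starts on a few client models. Count runs ending within two negative log-likelihood units of the pooled best fit, and inspect both that count and its ratio to gradient evaluations. Keep the exact solver wherever it clearly wins.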